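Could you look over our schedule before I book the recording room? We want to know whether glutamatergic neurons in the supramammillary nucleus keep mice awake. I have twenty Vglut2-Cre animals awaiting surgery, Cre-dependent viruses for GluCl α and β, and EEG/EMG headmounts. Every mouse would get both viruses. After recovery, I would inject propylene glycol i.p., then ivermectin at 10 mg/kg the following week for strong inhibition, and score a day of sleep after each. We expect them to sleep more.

Start at 5 mg/kg, and reserve about half your mice as controls that receive only the β virus. At 10 mg/kg, ivermectin alone can keep mice awake at the expense of both NREM and REM sleep. That opposes your prediction, so it could cancel a real increase in sleep or even make these cells appear sleep-promoting. A propylene glycol session cannot expose the problem because it contains no drug.

There is little room to go lower. Although 5 mg/kg can silence neurons without detectably disturbing control sleep, 2.5 mg/kg may produce no sleep change even with both subunits. Support for these numbers is thin and comes from another cell type, so build the checks into your schedule.

First, operate on both groups identically. The β subunit alone makes no functional channel, so those mice reveal what the drug does unaided.

Next, collect a 24-hour baseline from the controls and at least 48 hours after each trial dose. Discard doses that move wake, NREM or REM. A nonsignificant result is insufficient: if you hope to detect an extra hour of sleep, the control confidence interval must exclude shifts approaching an hour.

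Then confirm that the surviving dose suppresses your neurons on day two, either electrophysiologically or by staining a separate set of brains for c-Fos and a glutamatergic marker.

For the main experiment, inject everyone with vehicle first and ivermectin second, matching circadian time. Extend each recording to four days and score each day's light and dark phases separately. A single day could miss an effect that emerges late or only at night.

Calculate silencing as (ivermectin − vehicle) in α+β mice minus (ivermectin − vehicle) in β-only mice, and test the group × treatment interaction.

Finally, if you go on to sleep deprivation, put drug-treated controls through it too, since normal baseline sleep does not guarantee a normal rebound.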